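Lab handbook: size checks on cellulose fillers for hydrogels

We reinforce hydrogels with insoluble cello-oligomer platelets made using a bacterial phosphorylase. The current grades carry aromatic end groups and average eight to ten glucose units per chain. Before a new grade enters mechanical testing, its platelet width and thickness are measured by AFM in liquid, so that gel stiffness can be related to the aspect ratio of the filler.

Apparent platelet shape depends partly on the support. Shorter p-nitrophenyl chains look rigid on mica but soft and round on graphite, at similar heights.

1. Start with freshly cleaved mica, because a plausible thickness on graphite does not validate width.
2. Dry 60 µL of 4 mg/mL aqueous suspension on 1 cm² for 16 hours, rinse, and rehydrate in 50 mM sodium acetate, pH 5.0. Never-dried deposition is untested.
3. Compare both supports on one batch first, because evidence is thin and our chains differ.
4. Report the mounting with every size, since it may alter the platelets.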